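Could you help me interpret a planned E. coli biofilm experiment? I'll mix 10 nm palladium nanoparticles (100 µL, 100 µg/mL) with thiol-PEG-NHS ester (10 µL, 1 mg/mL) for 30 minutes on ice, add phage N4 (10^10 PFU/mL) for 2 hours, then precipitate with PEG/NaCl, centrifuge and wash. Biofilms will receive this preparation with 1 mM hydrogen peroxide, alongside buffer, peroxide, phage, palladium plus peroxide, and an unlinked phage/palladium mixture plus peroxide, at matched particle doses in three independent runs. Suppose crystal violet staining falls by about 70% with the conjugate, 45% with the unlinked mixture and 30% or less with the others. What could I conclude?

I'll start with what the linker experiences. It spends 30 minutes on ice while its thiol binds palladium and its NHS ester slowly hydrolyses. Near neutral pH in the cold, that ester lasts for hours, so most should still be reactive when the phage arrives, provided the buffer contains no Tris or other competing amines.

The phage then spends two hours having its surface lysines modified, followed by a routine precipitation and wash. Could it emerge unable to infect? Some loss is plausible if linker or metal covers its receptor-binding proteins. At matched particle doses, though, that would handicap the conjugate against the untouched phage in the mixture, so it would not explain a larger effect. A plaque assay would show how much infectivity remains.

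Next I wonder whether the preparation brings along something else that loosens biofilm. After washing and dilution, residual PEG and salt should be far too dilute to account for 25 percentage points. The PEG coat could keep palladium better dispersed, which might contribute, but that affects why the conjugate works better rather than whether it does.

Finally, the bacteria meet phage, palladium and 1 mM peroxide together. Their catalases will deplete the peroxide, so any palladium-driven oxidation probably acts early, while infection continues for longer. Every peroxide arm faces this, and the unlinked mixture contains the same active ingredients, making it the right comparison.

I would conclude that, with peroxide present, the conjugated preparation reduces attached biofilm biomass more than the unlinked mixture or any of the other treatments, leaving about 30% of the stain against 55% for the mixture. That supports a benefit from conjugation and is consistent with phage holding the catalyst near the cells, although it does not prove that mechanism. Crystal violet stains matrix and dead cells too, so I would need viable counts before describing it as killing.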